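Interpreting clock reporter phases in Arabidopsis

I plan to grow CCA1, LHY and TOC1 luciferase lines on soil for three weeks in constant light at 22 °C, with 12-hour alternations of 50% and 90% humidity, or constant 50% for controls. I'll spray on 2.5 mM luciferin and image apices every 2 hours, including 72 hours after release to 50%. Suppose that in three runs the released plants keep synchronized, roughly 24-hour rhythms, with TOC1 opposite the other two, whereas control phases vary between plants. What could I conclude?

The natural conclusion is that humidity cycles entrain the circadian clock. Light and temperature give no timing cue, the controls drift apart, and the treated plants keep a shared phase after the cycles stop.

Luminescence is an indirect readout, though, and humidity could change it through luciferin uptake, tissue water status or leaf position. Could that create your rhythms? A direct effect would follow the humidity steps and fade after release, whereas yours continue for three days at the same 50% that the controls experience. It would also push all three lines in the same direction at the same time, since they use the same enzyme and substrate. It would not put TOC1 opposite CCA1 and LHY, which is the relationship expected of the real oscillator.

The entrainment reading therefore holds. With the pattern repeated in three runs, you can conclude that 12-hour alternations of 50% and 90% humidity are sufficient to set the phase of the clock in Arabidopsis apices under constant light at 22 °C.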